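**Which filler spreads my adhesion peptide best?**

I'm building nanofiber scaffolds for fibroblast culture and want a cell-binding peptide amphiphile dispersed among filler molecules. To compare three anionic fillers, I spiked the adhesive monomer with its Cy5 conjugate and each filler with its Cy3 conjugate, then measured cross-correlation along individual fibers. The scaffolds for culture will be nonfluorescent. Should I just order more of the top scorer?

**Best answer:** First repeat the imaging with Cy3 on the adhesive monomer and Cy5 on each filler. In some amphiphiles, even light labeling makes the mean score and histogram depend on who carries which dye, so consistency doesn't guarantee fairness. Your anionic family may be less sensitive, and this checks it. Distrust the leaderboard if positions change or scores move about as much as fillers differ.

Choose using unlabeled blends. Favor the filler for which circular dichroism departs from the pure components' weighted average and the two monomers' hydrogen/deuterium exchange curves also draw together.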